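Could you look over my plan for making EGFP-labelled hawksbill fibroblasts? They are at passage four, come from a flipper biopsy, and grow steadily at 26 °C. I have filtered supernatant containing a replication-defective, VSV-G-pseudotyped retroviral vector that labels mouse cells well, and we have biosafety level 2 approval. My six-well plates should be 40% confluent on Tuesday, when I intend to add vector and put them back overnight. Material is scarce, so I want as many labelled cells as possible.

Change Tuesday night's incubator to 37 °C. This vector delivers poorly at 26 °C, and sea turtle fibroblasts can tolerate brief warming.

Give each well 1 mL of supernatant and 1 mL of complete medium, with 4–8 µg/mL polybrene. Warm for sixteen hours in humidified 5% CO₂, then feed with fresh medium and return to 26 °C. Count green cells on days three and seven, hoping for roughly a third. That estimate is uncertain for hawksbills, so first try spare wells at 26, 30 and 37 °C, checking fluorescence and recovery.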